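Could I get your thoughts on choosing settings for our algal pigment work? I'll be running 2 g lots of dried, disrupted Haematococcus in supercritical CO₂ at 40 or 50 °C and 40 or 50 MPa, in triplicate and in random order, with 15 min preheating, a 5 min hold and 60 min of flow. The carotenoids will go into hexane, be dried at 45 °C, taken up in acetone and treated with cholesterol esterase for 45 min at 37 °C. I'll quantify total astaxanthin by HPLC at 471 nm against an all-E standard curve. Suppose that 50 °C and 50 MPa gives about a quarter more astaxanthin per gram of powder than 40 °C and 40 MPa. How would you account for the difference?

My first reading is that the hotter, higher-pressure setting simply extracts more in your 60 minutes. Heating raises the volatility and diffusion rate of the astaxanthin esters and thins the surrounding oil, while the extra pressure keeps the CO₂ about as dense, at roughly 0.96 g/mL in both cases. That should improve both solubility and transfer out of the powder.

Could a different isomer mixture be fooling the assay? Heat can convert all-E astaxanthin to Z forms, and you're calibrating against all-E. But an extra 10 °C for about 80 minutes at these mild temperatures should shift only a small fraction, and both extracts share the same warm workup. Z isomers also absorb less at 471 nm, so extra conversion would make the hotter extract read slightly low. It wouldn't create an apparent 25% gain.

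Your two intermediate settings will show how much comes from temperature and how much from pressure. The difference itself is best explained as greater astaxanthin recovery through better solubility and faster mass transfer.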